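On a western blot, the band for total GSK3β can fade after cells receive the inhibitor CHIR99021. The reason is unknown, but the consequence is simple. If the total halves while the phosphorylated form holds steady, their ratio doubles without any extra phosphorylated protein.

Spray testing offers the opposite error. A droplet's spread on a leaf is divided by its diameter in flight, but surfactant droplets can carry bubbles that enlarge them. A formulation may thus score worse while wetting more leaf. Both indices mislead because the benchmark varies with the thing being tested.

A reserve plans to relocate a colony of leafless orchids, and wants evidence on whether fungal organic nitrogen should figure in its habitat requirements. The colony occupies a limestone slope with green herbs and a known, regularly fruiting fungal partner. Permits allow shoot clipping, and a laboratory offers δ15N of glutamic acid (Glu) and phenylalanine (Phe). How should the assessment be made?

The conventional index, Glu minus Phe, also has a benchmark exposed to the process of interest. Although it is subtracted instead of divided, raising it lowers the score, just as a bubble does. The little direct evidence available shows Phe in fungus-fed plants rising 11–20‰ over the fungus, probably during phenylpropanoid synthesis, while Glu stays close. The orchids would seem autotrophic, and their nitrogen supplier might be left out of the plan.

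Read the components individually, as one would the two bands. Because Phe cannot represent the source, outside references must be collected. Clip young shoots and several autotrophs in replicate 2 × 2 m plots, and gather pure fungal tissue. Report support for fungal organic nitrogen when Glu and Phe each clearly exceed local autotroph values, and Phe is further above the fungus than Glu is.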